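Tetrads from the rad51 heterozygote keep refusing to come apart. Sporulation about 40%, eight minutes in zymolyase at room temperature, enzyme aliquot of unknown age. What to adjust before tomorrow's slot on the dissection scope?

My best bet is underdigestion, since eight minutes at room temperature is mild even for good enzyme. Sporulation at 40% is plenty, and a heterozygous rad51 mutation shouldn't affect the ascus wall.

I'll make or borrow fresh Zymolyase and run a time course today. Washed cells go into 50 µl of 1 M sorbitol with 0.5 mg/ml 100T at 30°C, with samples at 5, 10, 15 and 20 minutes. Running the old aliquot alongside will show whether it has died. If only 20T is available, I'll start at about 2 mg/ml.

Under phase contrast, I want the ascus wall gone and the four spores relaxed into a diamond but still together. Tight pyramids need longer, while lots of single spores mean overdigestion or rough handling. Tomorrow I'll use the best time, stop on ice with 150 µl of cold sorbitol, and spread gently on a dry, level YPD plate without vortexing.

For stubborn tetrads, resting the needle against the spores and tapping the stage often separates them. Leaving the plate for half an hour also lets residual enzyme work. If fresh enzyme still fails, I'll double the concentration, then try a newly sporulated culture, since old asci can be tougher. Bringing a second, longer digest on ice should save the slot if the first is too tight.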